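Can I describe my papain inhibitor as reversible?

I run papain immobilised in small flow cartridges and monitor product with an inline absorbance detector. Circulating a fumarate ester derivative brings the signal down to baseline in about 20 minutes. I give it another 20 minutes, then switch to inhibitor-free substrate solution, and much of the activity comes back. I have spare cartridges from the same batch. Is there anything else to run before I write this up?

Best answer: Yes, run a much longer exposure. Your ester is a mild Michael acceptor, which can silence an enzyme in a dissociable complex hours before a permanent bond forms. The detector reads baseline for either state, so washing at 40 minutes may simply interrupt the reaction.

Expose separate cartridges to excess compound for 1 hour and 12 hours. Pair each with a vehicle cartridge held equally long, since a fresh reference would make ordinary decay look like inhibition. Include known reversible and irreversible inhibitors at both durations. Wash identically, let the signal settle, and calculate R = treated rate/matched vehicle rate.

If R remains substantial and unchanged, write "reversible over 12 hours". If it sinks towards zero, provisionally report slow irreversible inactivation. If it has only dropped partway, add later exposures. The evidence for choosing 12 hours is thin, and you should check that both papain and ester last that long.

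Very slow release can also give a low R. Watch for activity creeping upwards, and look for a persistent adduct by native mass spectrometry of soluble papain after removing free compound.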